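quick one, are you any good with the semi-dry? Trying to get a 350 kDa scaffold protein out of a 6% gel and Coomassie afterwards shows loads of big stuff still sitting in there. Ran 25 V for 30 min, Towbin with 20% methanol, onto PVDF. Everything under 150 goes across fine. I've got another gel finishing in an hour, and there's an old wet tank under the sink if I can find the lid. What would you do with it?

Find the lid and use the wet tank. Thirty minutes semi-dry is too short for 350 kDa, and 20% methanol strips SDS and tightens the gel, trapping big proteins.

1. Make Towbin (25 mM Tris, 192 mM glycine) with 10% methanol and 0.05% SDS, and chill it now. Check that the tank's electrode wires are intact and it doesn't leak.
2. Wet 0.45 µm PVDF in methanol, then equilibrate it and the gel in buffer for about 10 minutes. Float the gel onto filter paper, since 6% tears easily.
3. Transfer at 30 V overnight, about 16 hours, in the cold room with stirring and the membrane towards the positive electrode. If you need it today, try 100 V for 2 to 3 hours with an ice pack, replacing it as it melts.
4. Ponceau the membrane and Coomassie the gel. If plenty remains, use 5% methanol and 0.1% SDS next time, or a 3 to 8% Tris-acetate gel.

If the lid doesn't turn up, borrow a tank rather than improvising the connections. Failing that, run the semi-dry with the same modified buffer and thick, well soaked paper at 15 V for about an hour, watching for heating, and expect only partial transfer.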